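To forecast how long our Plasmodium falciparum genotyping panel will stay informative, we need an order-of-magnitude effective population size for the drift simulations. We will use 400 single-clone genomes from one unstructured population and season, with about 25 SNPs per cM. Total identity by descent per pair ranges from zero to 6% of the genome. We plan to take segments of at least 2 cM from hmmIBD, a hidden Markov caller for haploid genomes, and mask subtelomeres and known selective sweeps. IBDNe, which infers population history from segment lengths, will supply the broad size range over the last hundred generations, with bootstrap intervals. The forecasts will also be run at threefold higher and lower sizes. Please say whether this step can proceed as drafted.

My population size will come from how many shared segments of each length are found, relative to the number of genome pairs compared. I need to ask what could change that rate severalfold without drift being any different.

Missed or invented segments could. Falciparum recombines so often per kilobase that markers are sparse per centimorgan, which troubles callers designed for humans. But a 2 cM segment here holds about fifty SNPs, and hmmIBD was built for haploid malaria genomes. Single clones also remove phasing error. Some inaccuracy near the cutoff is likely, though hardly enough to move the order of magnitude.

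Sharing could instead be real but misleading. Sweeps, population structure and clusters of clones or siblings can all depress the estimate. Known sweeps are masked, the population is unstructured, and no pair shares more than 6%, so I have no close relatives to prune.

What about selfing? It reduces effective recombination, so segments look younger than they are, shifting both the time axis and the size. I cannot measure it from these facts, but finding no near-identical pair among 400 genomes argues against strongly clonal transmission. I expect a modest bias of the kind the threefold runs are there to absorb.

Is there enough signal? Four hundred genomes give 79,800 pairs, and segments of a few centimorgans carry information from tens of generations back to around a hundred. The latest few generations may be poorly resolved, but I only want a broad range, and the bootstrap should show if sharing is too sparse. IBDNe ordinarily takes diploid individuals, so I read the plan as passing it 400 haplotypes in the usual format conversion, which leaves the method itself unchanged.

I am reasonably confident that the remaining errors are tolerable for an order-of-magnitude input whose influence will be tested in both directions. This step can proceed as drafted.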